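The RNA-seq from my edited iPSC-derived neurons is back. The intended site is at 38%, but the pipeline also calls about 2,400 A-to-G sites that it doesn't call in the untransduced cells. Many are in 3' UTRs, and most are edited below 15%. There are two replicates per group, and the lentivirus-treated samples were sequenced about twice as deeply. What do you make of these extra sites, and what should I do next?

I'd expect a mixture of real off-target editing and sites that only became callable with deeper sequencing. Low-level 3' UTR editing fits both an introduced deaminase and endogenous ADAR, so don't report 2,400 as your off-target count yet.

- Start by downsampling to equal depth and calling again. Then count bases at every candidate in all four full datasets, keeping sites with roughly 50 reads or more in each. A missing call does not mean zero editing.
- Keep sites that rise in both replicates, after removing your line's SNPs, duplicates and read-end mismatches. Reverse the comparison for a rough sense of noise.
- Check the Alu editing index, interferon-stimulated genes and ADAR1 expression. If all rise, transduction may have induced endogenous editing.
- Look for guide complementarity around the survivors. Matches suggest redesigning the guide, whereas widespread non-Alu sites without matches suggest excess deaminase, calling for lower expression or a more specific variant.

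For the next run, use at least three replicates at matched depth, adding a non-targeting guide and a control virus (catalytically dead, if you deliver an enzyme) at the same dose. These separate guide, enzyme and transduction effects.

Meanwhile, validate 10 to 20 sites by amplicon sequencing of your remaining RNA, prioritising recoding changes, highly edited sites and bystanders near your target. Sanger is unreliable at the lower levels.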